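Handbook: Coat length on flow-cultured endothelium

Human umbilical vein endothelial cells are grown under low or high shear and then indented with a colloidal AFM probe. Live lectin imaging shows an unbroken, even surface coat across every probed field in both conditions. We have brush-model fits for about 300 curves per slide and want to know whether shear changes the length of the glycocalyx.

These curves arise as the bead compresses the coat and the cell beneath it. Where a surface has bare patches, as excised arteries do, those patches return false short lengths and must be separated first. Here every probed field is evenly coated, so pool as usual.

1. Keep all technically sound fits, because each describes a real brush.
2. Calculate each slide's mean length as exp(mean ln L), which limits the influence of unusually long values.
3. Compare shear conditions across independent cultures, because curves from one slide are not independent replicates.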